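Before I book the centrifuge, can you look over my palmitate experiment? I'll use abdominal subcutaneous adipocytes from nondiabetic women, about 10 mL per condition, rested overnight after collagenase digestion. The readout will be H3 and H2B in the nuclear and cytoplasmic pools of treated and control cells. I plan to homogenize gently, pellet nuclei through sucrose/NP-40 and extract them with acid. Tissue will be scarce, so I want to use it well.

Separate the nuclei from the cytoplasm before any acid touches the sample, just as you propose. Starting with nuclei is a poor bargain when the goal is total adipocyte histone, because homogenizing whole cells in 0.33 M sulfuric acid provides two to three times as much protein. You are comparing two compartments, however. Whole-cell extraction would merge them, and no later measurement could tell you where a histone had been.

Homogenize gently in your fractionation buffer, spin at low speed and remove the fat. Save the aqueous supernatant as the cytoplasmic fraction, clearing it again to remove stray nuclei. Pass the crude nuclear pellet through your cushion and then extract it with acid. Handle each donor's palmitate and control samples side by side.

Blot both fractions for H3 and H2B at known cell equivalents, alongside a little unfractionated lysate. Include the usual compartment markers, such as a lamin and tubulin, to show how cleanly the fractions separated.

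Your question requires a nuclear fraction, so book the centrifuge and proceed with the isolation.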